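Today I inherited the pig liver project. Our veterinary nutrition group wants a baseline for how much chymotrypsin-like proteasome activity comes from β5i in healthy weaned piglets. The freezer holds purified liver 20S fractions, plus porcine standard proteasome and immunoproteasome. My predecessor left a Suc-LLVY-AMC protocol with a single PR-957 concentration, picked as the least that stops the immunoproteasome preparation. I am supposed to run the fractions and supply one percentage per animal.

Liver may contain β1–β2–β5i particles, which need more PR-957 than immunoproteasome. At this dose I could mistake their leftover activity for β5 and undercount β5i. The evidence is limited to engineered human cells, so I must measure the shift in pig.

I will titrate verified porcine β1–β2–β5i beside my references, pick the dose that fully blocks it while sparing standard proteasome, and calculate 1 − treated rate/vehicle rate. If I cannot get that preparation, I will use the highest dose sparing standard proteasome and call each percentage a lower bound.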